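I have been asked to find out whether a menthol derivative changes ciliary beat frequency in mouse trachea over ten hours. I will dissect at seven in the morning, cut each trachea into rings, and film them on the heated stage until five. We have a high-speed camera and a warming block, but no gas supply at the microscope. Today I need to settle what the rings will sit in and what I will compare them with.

My first thought is to use saline and compare each ring with its morning value. But in warm saline, beating stops within about six hours, and even Dulbecco's phosphate-buffered saline allows slowing. What the tissue needs added is potassium and glucose.

So I will dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, giving 150, 4.15 and 10 mM. At 37.5 °C this sustains beating for twelve hours without added calcium, magnesium, buffer or CO₂. I will dissect in it too, since cold plain saline immediately silences many cells.

The morning baseline will not work either. Frequency falls without glucose, but with it I should expect a rise of roughly a third, which I could mistake for stimulation. Every treated ring therefore needs an untreated partner from the same mouse, filmed at the same hour.

Support for this recipe is thin and covers only frequency. I will first run a ten-hour pilot beside L-15 with 10% fetal bovine serum, checking drift, bead flow, viability and pH.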